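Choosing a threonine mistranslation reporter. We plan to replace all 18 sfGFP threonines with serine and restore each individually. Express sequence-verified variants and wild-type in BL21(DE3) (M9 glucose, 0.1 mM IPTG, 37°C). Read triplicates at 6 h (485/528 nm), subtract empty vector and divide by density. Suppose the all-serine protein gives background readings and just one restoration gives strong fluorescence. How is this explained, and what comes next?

GFP fluoresces only when its barrel folds and the residues in and around the chromophore support its maturation and emission. Serine is threonine minus one methyl group, so most positions tolerate the exchange, although a tightly packed one may not.

Eighteen substitutions could conceivably add up to a protein that is poorly expressed or cannot fold. However, the bright variant still carries 17 of them, so those changes together permit both expression and folding. It differs from the dark protein at just one residue. In this background, that position needs threonine, and the other 17 can be serine. Whether it acts through local packing, folding or the chromophore does not affect the choice, because serine there switches the signal off either way.

Take the bright single-threonine variant forward as the reporter, with the all-serine protein as its dark control. Serine misincorporation at the remaining threonine codon should give nonfluorescent molecules. Next, express it in wild-type and editing-deficient threonyl-tRNA synthetase strains, and compare fluorescence relative to reporter expression to estimate the substitution frequency.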